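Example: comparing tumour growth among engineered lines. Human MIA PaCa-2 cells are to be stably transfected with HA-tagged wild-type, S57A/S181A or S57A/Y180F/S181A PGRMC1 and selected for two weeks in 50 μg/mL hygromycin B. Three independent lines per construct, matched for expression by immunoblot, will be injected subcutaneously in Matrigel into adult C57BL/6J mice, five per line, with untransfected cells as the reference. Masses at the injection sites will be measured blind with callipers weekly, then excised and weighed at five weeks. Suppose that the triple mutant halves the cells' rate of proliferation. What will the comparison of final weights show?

Slower proliferation would give lighter tumours only if the masses consisted of growing MIA PaCa-2 cells. These cells are human, however, and adult C57BL/6J mice are immunocompetent, so they will reject every line, including the untransfected reference, within roughly two weeks. Matrigel will not prevent this. Early lumps may be measurable, but anything left at five weeks will be mostly residual matrix and mouse inflammatory or fibrous tissue. Testing the mutant requires an immunodeficient host, such as NSG or nude mice. As designed, every group will yield negligible or absent masses, and the final weights will show no meaningful difference despite the triple mutant's halved proliferation.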